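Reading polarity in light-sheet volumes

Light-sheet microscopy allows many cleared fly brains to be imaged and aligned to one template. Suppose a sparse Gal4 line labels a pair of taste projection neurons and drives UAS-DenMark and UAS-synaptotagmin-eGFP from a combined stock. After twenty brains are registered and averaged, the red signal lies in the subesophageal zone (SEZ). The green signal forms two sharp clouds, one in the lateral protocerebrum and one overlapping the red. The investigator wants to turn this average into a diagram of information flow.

It is tempting to draw an SEZ dendrite that also releases transmitter. However, this reporter can produce green staining in the SEZ with unrelated drivers, apparently independently of Gal4. Averaging suppresses random noise but preserves whatever the brains share, including reporter background. Neither a sparse driver nor a different microscope removes it.

The essential step is to image the reporter alone. Cross the same stock to flies lacking Gal4. Stain, clear, image and register the progeny alongside experimental brains, keeping all settings identical. A sample without primary antibody cannot serve this purpose, because it does not test for unwanted GFP expression.

Next, examine any unrelated drivers crossed to this stock, and treat a recurring SEZ pattern as suspect. Map the taste neurons separately with a membrane marker, ideally in single-cell clones. Check whether the puncta follow their branches in single planes from individual brains, since projections and averages can merge unrelated fibers.

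Count a signal only if it follows those branches and is absent from, or clearly stronger than, the same location in the controls. Set the threshold from the variation among control brains, and apply the same procedure to the protocerebrum. Resolve doubtful cases with tagged Bruchpilot-short, accompanied by its own driverless control. Do not mask the whole SEZ, where real terminals can lie amid background.

Until then, the diagram should show only suggested input in the SEZ and output in the protocerebrum. Mention the SEZ puncta and explain why they were left uninterpreted. If the controls reproduce them, call them background in the legend, remembering that local output has not been excluded.

This artifact is known from one laboratory's qualitative observation, made without a reported driverless control. Its cause, strength and occurrence in other insertions are unsettled. If your own controls have a blank SEZ, the concern does not apply.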